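It is tempting to call a plant's most frequently cloned transcript its main one. Yet duplicated first exons can yield forms that amplify unequally, probably owing to different leaders, and changing the primer can reverse the majority.

Similarly, a clean PCR sequence from reptile blood can suggest a single parasite when two are present, because the primers favour one. Each result appears to describe everything present, while mostly reporting what one recognition step prefers.

**Exercise**

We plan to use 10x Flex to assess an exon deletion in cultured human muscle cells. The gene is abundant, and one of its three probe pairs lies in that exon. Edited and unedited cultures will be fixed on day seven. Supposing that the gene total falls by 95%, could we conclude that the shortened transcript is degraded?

**Solution**

The total seems to represent three sites, just as the clones seem to represent all transcripts and the trace all parasites. If one site dominates, deleting it will erase most of the signal even when the shortened RNA is stable. We would overestimate RNA loss and wrongly infer degradation.

Flex probes for a single gene can differ more than a hundredfold, so one may well supply 95% of the count. Calculate each probe's mean in real unedited cells, zeros included, and divide by the highest. Ordinarily, consider dropping probes below 0.2 and averaging the rest. Here, also exclude the deleted-exon probe from both groups. If another strong probe remains and its signal falls, that supports reduced RNA, though not its cause. If only barely detected probes remain, measure a retained exon by RT-qPCR before concluding anything.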